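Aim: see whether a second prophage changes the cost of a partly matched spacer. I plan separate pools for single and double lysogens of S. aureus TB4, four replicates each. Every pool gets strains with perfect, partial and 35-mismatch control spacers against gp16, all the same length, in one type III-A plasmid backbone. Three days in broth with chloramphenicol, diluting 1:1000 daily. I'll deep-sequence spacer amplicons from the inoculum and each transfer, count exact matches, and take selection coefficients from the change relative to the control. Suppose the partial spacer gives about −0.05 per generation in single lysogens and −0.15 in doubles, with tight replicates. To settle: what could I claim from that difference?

Three 1:1000 passages give about thirty generations. Taking the coefficients as natural-log slopes, the partial spacer falls roughly 4.5-fold relative to the control in single lysogens and 90-fold in doubles. Any artefact must therefore account for a gap of about twentyfold.

The main measurement concern is that spacer reads might not track cell numbers, because of unequal amplification, extraction or plasmid copy number. However, the spacers have the same length and backbone, and any constant bias cancels when ratios are followed from the inoculum. Losses from exact-match counting cancel in the same way. To create this result, a bias would have to grow over successive transfers, affect one spacer selectively and differ twentyfold between hosts. Nothing here makes that likely. A 90-fold depletion also remains easy to count with deep sequencing.

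A second concern is that the extra prophage could slow growth by itself. That burden is shared by the control strain in the same pool, so it largely drops out. The dilution also fixes the number of population doublings at about the same value in both backgrounds, provided the cultures regrow fully.

Finally, escape mutants could retain the spacer while losing targeting. These would flatten the later decline and understate the cost, most noticeably under the strongest selection. They are unlikely to create the steeper decline in doubles, and the daily samples would reveal any such flattening.

The result would support the claim that the second prophage increases the relative fitness cost of this partly matched spacer, by about 0.10 per generation, or roughly threefold, under these conditions. The perfect spacer provides a useful comparison for whether the effect is particular to partial matching. The difference alone would not identify the mechanism, which could involve additional target copies, a better match in the second prophage or altered transcription.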